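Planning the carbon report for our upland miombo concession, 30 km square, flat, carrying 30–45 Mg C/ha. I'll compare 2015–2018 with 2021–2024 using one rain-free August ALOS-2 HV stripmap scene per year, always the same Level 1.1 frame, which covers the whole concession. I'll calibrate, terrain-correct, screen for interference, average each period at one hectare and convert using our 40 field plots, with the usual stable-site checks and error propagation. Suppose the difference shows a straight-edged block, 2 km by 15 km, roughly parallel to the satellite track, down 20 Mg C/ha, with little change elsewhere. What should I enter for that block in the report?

A straight edge running along the track makes me think first of a processing seam. That suspicion comes from mosaics and ScanSAR products, though, where different dates or beams are joined. I am using one stripmap frame that covers the whole concession, so there is no join inside it. A residual antenna pattern should vary smoothly across range and continue along the scene. It would hardly stop after 15 km, and flat ground leaves little for terrain correction to get wrong.

Could interference or the ionosphere draw it? Both affect L-band, and ionospheric streaks can lie near the track direction at low latitudes. But they shift between acquisitions and tend to produce repeated bands. I will have screened the scenes and averaged four years on each side. One sharply bounded rectangle with quiet surroundings is a poor match.

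Moisture and fire deserve a thought in miombo. Rain-free August scenes keep soil moisture and leaf condition reasonably comparable. A grass burn can follow a straight firebreak, but L-band HV responds mainly to woody structure. Losing roughly half the carbon implies a substantial backscatter drop, well beyond what I would expect from burnt grass across a multiyear average.

Then there is the conversion. Saturation undermines this method in dense forest, but at 30 to 45 Mg C/ha I am still in its responsive range. Forty plots leave uncertainty in the slope, which my error propagation carries, and speckle is negligible over 3,000 hectares. Meanwhile, people routinely clear land along surveyed lines, and a near north to south boundary would roughly parallel the orbit by coincidence.

I will enter the block as a real loss of aboveground woody carbon between the two periods: 3,000 hectares at 20 Mg C/ha, or about 60,000 Mg C, with the propagated interval. I will describe it as probable clearing or heavy felling. I am confident about the loss, less so about its cause, and the planned checks are sufficient.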